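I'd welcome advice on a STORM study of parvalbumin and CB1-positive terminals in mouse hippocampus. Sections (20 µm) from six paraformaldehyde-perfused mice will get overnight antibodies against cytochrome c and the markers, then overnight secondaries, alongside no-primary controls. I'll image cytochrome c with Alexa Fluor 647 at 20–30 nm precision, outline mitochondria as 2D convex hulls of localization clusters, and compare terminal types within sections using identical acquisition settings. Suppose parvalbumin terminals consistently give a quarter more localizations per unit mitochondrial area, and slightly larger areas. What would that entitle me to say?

Let's start with what we count: blinks from antibodies on accessible cytochrome c, flattened into two dimensions. Comparing within sections largely cancels differences in fixation and blinking.

Could we get a quarter more at equal concentration? Thicker mitochondria put more protein over each unit of area. For similar shapes, though, 25% more thickness means about 56% more area. An area increase of, say, 10% buys roughly 5%, so thickness probably explains only a part.

Could cytochrome c fill too little of the organelle for a fair outline? It occupies cristae and the intermembrane space, and a hull bridges internal gaps, so we expect modest underestimation in both groups. However, extra localizations push hulls outward, so we should subsample to matched counts before trusting a slight size difference.

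Could the marker supply the excess? Parvalbumin surrounds the mitochondrion, and no-primary controls miss secondary cross-reaction. A 25% contribution is unlikely with cross-adsorbed secondaries and separated dyes, and we would see it spill across the terminal.

We can therefore say that mitochondria in parvalbumin terminals carry about 25% more cytochrome c labeling per projected area, most likely reflecting more cytochrome c. The size difference is more tentative, and we haven't measured concentration per volume or respiratory capacity.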